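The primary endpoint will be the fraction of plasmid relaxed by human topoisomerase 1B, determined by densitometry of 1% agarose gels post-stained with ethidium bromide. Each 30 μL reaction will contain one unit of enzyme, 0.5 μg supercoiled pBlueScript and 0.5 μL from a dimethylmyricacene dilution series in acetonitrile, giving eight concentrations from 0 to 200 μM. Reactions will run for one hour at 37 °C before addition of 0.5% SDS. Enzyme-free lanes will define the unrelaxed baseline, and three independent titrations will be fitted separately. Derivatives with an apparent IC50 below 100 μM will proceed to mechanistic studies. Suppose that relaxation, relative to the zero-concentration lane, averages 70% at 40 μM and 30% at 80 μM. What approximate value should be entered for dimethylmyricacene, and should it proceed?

An apparent IC50 of approximately 60 μM will be entered, and dimethylmyricacene will proceed to mechanistic studies. Half-maximal relaxation lies midway between the 70% and 30% readings, so interpolation on a logarithmic concentration scale gives the geometric mean of 40 and 80 μM, about 57 μM. The final entry will be the mean of the three separate fits, reported with their spread.

Acetonitrile could be mistaken for an active compound if its amount rose with the dose or if the reference lane lacked it. However, every reaction, including the zero-concentration member of the series, receives 0.5 μL in 30 μL, or about 1.7%. Any effect of that small amount on the enzyme is already present in the lane defined as 100%, and it cannot explain a fall from 70% to 30% between lanes containing identical solvent.

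The decline will therefore be attributed to the compound. Because relaxation is already well below half at 80 μM, passing the 100 μM criterion does not depend on extrapolation or the details of the fit.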